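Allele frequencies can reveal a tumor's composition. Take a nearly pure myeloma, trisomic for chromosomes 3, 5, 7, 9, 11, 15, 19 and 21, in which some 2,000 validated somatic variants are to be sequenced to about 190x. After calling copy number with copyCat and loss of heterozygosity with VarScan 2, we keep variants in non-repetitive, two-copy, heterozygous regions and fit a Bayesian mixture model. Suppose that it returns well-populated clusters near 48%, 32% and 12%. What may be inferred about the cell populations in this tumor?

A cell carrying a heterozygous mutation in a two-copy region contributes one mutant and one normal allele. Waiting, sorting and extraction may change its gene expression, but leave that ratio intact. Doubling the allele frequency therefore estimates the fraction of sampled cells carrying the mutation, giving about 96%, 64% and 24%.

The middle cluster deserves a check, because a founding mutation on one of three chromosome copies would appear near 33%. To produce a well-populated false cluster, however, substantial trisomic territory would have to pass as two-copy. In a nearly pure tumor, these whole-chromosome gains raise depth by about half relative to disomic chromosomes and shift germline heterozygous sites towards one-third and two-thirds. Roughly two-thirds of the genome remains disomic, providing a clear baseline. Such gains are readily called, and their variants are excluded before fitting. A few boundary errors would not populate a cluster, so the numerical coincidence is no good reason to reject it.

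Sampling noise is also too small to explain the pattern. At 190x, the standard deviation per variant is roughly 3.6 percentage points at 48%, 3.4 at 32% and 2.4 at 12%. The gaps of 16 and 20 points are several times larger, and hundreds of variants should survive filtering.

The supported reading is a founding clone whose mutations occur in essentially all tumor cells, at about 96% purity, with two subclonal mutation groups carried by roughly two-thirds and one-quarter of tumor cells. These fractions need not describe separate populations. The smaller subclone could lie within the larger, or they could be sibling branches, since 64% plus 24% does not exceed 96%. A second sample or single-cell genotyping could resolve that ancestry. Three is a minimum number of genetic groups, because rarer subclones, or different ones at similar frequencies, would not be resolved.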